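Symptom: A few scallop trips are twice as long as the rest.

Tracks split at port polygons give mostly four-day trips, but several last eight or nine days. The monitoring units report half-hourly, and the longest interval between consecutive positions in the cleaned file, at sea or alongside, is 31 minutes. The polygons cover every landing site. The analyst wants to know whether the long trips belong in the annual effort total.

Keep them. Doubled durations can arise when a unit stays silent throughout a port call, so that two trips are joined. That would call for inferring the stop from distance, speed, gap length and landings. Here, no interval exceeds 31 minutes, which leaves no room to enter port, unload and leave unseen, and every landing site has a polygon. These vessels really did stay out longer. Continue splitting at the polygons, calculate each duration from departure to return as usual, and include the long trips in the total.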